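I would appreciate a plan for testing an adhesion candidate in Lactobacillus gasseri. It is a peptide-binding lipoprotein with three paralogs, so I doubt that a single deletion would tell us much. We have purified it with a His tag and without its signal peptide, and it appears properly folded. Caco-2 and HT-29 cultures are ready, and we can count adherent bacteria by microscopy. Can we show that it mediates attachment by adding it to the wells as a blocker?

Added adhesin can change the count in both directions. It occupies host sites, but if it also reattaches to bacteria, it fastens extra ones to the cells. That can lift adhesion tenfold or more and conceal real competition, so the choice of blocker matters most.

1. Incubate your protein separately with host cells and intact bacteria. Detect the tag by flow cytometry against antibody-only controls. How widespread bacterial rebinding is remains unknown, and good folding does not exclude it. If only host cells bind, use the protein as it is.

2. If both bind, locate the ligand-binding domain in a predicted structure and express it alone. Begin by cutting away the N-terminal region, since losing the signal peptide may not be enough.

3. Repeat both binding tests. The fragment must retain host binding and give only background on bacteria. Even weak residual binding can increase adhesion, so move the boundaries until it passes.

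4. Test the fragment, the full-length protein and an irrelevant protein on the same plate. Add each at 0.1–10 µg/ml with the bacteria for one hour, then wash and count. Extend the range if the fragment has not saturated the cells.

5. Calculate R as bacteria per host cell divided by the irrelevant-protein value. Percent inhibition equals 100 × (1 − R).

6. If you have a receptor in mind, include a soluble mimic, such as heparin for heparan sulfate. It should lower both normal attachment and any protein-driven increase.

Finding R below one for the fragment and above one for the full-length protein supports bridging and a role in attachment. An increase by itself does not show that the bacteria use their native copy. A flat full-length curve settles nothing, whereas a flat curve with a verified, saturating fragment suggests that other adhesins suffice, so try your second line. Your paralogs may share the blocked sites, so follow up with deletion and complementation if feasible.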